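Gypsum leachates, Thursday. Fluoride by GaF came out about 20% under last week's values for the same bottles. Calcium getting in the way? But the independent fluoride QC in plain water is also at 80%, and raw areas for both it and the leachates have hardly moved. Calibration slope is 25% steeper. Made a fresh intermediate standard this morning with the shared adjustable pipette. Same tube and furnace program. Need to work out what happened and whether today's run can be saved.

Your new intermediate is very likely about 25% too strong, and the run should be recoverable. A slope 1.25 times steeper turns unchanged areas into results at 80%, exactly what you see. Calcium can't explain it, since the plain water QC fell equally.

The likeliest slip is that the shared pipette was left at another setting, such as 1.25 mL instead of 1.00. Check the dial, then weigh several water deliveries, expecting 0.998 g per mL. Someone may have reset it since, so a pass doesn't clear this morning's transfer. Also check the stock label, arithmetic and flask, since using 200 mL instead of 250 gives the same error.

Keep the suspect intermediate. Make another from stock with a verified pipette, prepare new standards, and run both sets with the QC. This morning's should give about 25% more blank corrected area, while the new slope should match last week's.

If so, reprocess today's stored areas against the new curve, provided the QC passes and its area has held steady. Rerun two or three leachates to confirm, keep the original results and record the reason for the change. Don't simply multiply by 1.25. If both sets agree, check the stock against a second certified source and hold the results until that's settled.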